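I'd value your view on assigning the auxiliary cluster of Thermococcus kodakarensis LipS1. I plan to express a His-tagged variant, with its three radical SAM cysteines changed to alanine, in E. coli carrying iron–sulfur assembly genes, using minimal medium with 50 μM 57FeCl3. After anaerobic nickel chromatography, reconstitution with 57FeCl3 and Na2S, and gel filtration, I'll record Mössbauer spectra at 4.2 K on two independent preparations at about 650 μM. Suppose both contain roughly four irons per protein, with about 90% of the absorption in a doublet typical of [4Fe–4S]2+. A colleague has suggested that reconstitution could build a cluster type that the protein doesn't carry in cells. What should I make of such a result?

Your colleague's concern has a chemical basis. Ferric chloride and sulfide, with a thiol reductant, readily assemble [4Fe–4S] clusters, and some sites can accept more than one cluster type. Nickel resin and imidazole can also strip a labile cluster, leaving an empty site to refill. To mislead you, though, a native [2Fe–2S] site would have to convert almost completely to the larger form in both preparations. That is possible, but a nearly stoichiometric, uniform product is more simply explained by a site suited to it. Substantial surviving [2Fe–2S] would show as a doublet with a lower isomer shift.

The next question is whether something else holds the cluster. The three alanines remove the radical SAM site's thiolate ligands, so assembly there is implausible. The His tag can bind stray iron, but is very unlikely to support a full cluster. Excess reagents can leave iron sulfide particles or adventitious iron, but gel filtration removes most of this, and the remainder generally gives broad features or different parameters. It could account for your other 10%, but hardly for the main doublet. At about 2.6 mM iron, signal strength should be ample to make these distinctions.

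Four irons with 90% in that doublet gives roughly 0.9 cluster per protein. I would conclude that LipS1 binds one [4Fe–4S] cluster outside its radical SAM site and assign it as the auxiliary cluster, stating that the measurement was on reconstituted protein. It is probably the native form too, although these spectra do not directly show that. Since your cells are already labelled with 57Fe, you can address your colleague's point by running some protein before reconstitution. The same doublet, even at lower occupancy, would show that cellular machinery installs it in E. coli. A minor [2Fe–2S] component would not overturn the assignment, since it can arise from damage during purification.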